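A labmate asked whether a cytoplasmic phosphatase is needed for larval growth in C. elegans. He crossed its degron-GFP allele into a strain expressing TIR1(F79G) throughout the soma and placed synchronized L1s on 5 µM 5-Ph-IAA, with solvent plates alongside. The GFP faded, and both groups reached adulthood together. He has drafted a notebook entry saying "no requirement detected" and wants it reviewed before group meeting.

Most people would first check the controls and the depletion, then accept the result on the ligand already used. That is the right course here.

A second auxin is needed when a negative comes from wild-type TIR1. With that receptor, IAA and K-NAA can give different phenotypes even when both clear GFP, so each must be tried at 4 mM. His strain carries TIR1(F79G), which was engineered to respond to low concentrations of 5-Ph-IAA. The choice between IAA and K-NAA does not arise, and he has no reason to pour those plates.

He should complete the ordinary checks:

1. Grow the tagged strain on 5 µM 5-Ph-IAA and on matched solvent. Treat the TIR1(F79G)-only parent the same way to reveal any effect of the ligand itself.
2. Confirm that the tagged strain is healthy and visibly fluorescent without ligand, so that loss of signal can be measured.
3. Put a strain with a known depletion phenotype and the same receptor on that batch of plates to confirm that they work.
4. Image several somatic tissues after at least two hours, using identical settings for treated and untreated animals. Use the untagged parent to judge background, and check again later in development.
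5. Follow at least 100 synchronized animals per condition each day through day four. Record their stages and calculate percent arrest as arrested animals divided by animals scored, multiplied by 100.
6. Inspect the adult gonads, and repeat the experiment with a fresh population.

If development is normal and depletion is verified, his wording stands for somatic depletion under these conditions. Lingering GFP would make the result inconclusive. As with any degron, protein below the detection limit may still do the job, so he should examine a null allele if an important claim will depend on this negative.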